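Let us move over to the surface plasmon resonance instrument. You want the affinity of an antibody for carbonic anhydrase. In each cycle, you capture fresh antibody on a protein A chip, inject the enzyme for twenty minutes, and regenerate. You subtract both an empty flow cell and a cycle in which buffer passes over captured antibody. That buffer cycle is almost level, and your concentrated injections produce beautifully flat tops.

These curves arise from all the mass near the surface, so arriving enzyme pushes them up and departing antibody pulls them down. Your buffer cycle measures how quickly free antibody departs. Some antibodies, however, let go of protein A faster when occupied by antigen, and neither subtraction accounts for that. A flat top may simply mean that arrivals and departures briefly cancel. An antibody weighs about five times as much as this enzyme, so modest losses matter.

How would you tell? Run your highest concentration far past the plateau, for up to two hours if the instrument permits. At equal capture levels, repeat with buffer and an unrelated protein, and pass the enzyme over an unrelated antibody. Compare the curves before subtracting the buffer cycle. A steeper fall confined to the matching pair signals release, even above the buffer trace.

In that case, measure with covalently coupled antibody. Make that comparison before trusting any long capture run, too. The evidence is limited and comes from biolayer interferometry, but your chip relies on the same capture interaction.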